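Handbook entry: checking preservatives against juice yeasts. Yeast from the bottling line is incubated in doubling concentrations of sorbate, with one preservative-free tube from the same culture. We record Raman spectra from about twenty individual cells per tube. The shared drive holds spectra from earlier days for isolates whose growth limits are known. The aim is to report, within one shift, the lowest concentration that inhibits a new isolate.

1. Background-correct and normalise the spectra. Subtract the same-day, same-isolate control mean from every cell, controls included, to remove culture differences.

2. Plot histograms of the library's leading principal component scores. Near an inhibitory dose, some cells may gain the bands that others lose, while the rest stay unchanged. Keep both tails, because both are responses. Averaging would cancel them and make the yeast look tolerant.

3. Label untreated library cells "no effect" and cells at inhibitory doses "effect". Train a radial-kernel support vector machine on the full difference spectra, tuning within training folds. A linear boundary cannot separate two opposite tails from their centre.

4. Classify each new cell and take a majority vote per tube, so that either direction counts. Report the lowest concentration where "effect" wins, expecting unstable votes just below it.

5. Hold out whole days and compare both voting and averaging with growth results, because the supporting evidence comes from a few E. coli strains. If yeast shifts only one way, averaging may suffice.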